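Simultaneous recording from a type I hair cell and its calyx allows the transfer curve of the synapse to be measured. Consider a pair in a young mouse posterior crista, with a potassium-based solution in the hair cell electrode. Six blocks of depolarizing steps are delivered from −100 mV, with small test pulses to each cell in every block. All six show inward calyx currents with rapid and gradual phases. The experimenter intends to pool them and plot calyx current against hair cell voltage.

Each block must be validated before pooling. A presynaptic pipette that has lost its seal expels K+ during depolarizing commands, so the calyx can keep giving graded, two-phase responses without an intact hair cell. The first three checks use the unsubtracted presynaptic current and carry the most weight.

1. Divide holding voltage by holding current. Usable values exceed roughly 100 MΩ, whereas −8 nA at −100 mV gives only 12.5 MΩ.
2. Confirm that ±10 mV pulses still evoke membrane capacity transients.
3. Plot current against offset-corrected voltage. Intact cells activate nonlinearly and show tail currents, while failure yields a straight line through the origin. Amplitude alone cannot separate them.
4. Compare the calyx jumps at the start and end of a step. Symmetry indicates artifact.
5. Fit the slow relaxation after a +10 mV step to the calyx. Agreement with the evoked time constant, within about 10%, supports artifact.

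Build the transfer curve only from intact blocks. The thresholds rest on limited recordings, so also compare early and late blocks for signs of partial failure.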